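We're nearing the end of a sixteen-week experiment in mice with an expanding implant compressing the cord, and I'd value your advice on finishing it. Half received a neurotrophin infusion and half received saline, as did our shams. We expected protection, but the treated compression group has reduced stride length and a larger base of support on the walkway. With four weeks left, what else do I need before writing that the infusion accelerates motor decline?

First separate pain from weakness. Your infusion may preserve motor ability while making walking hurt, which could flip the apparent ranking. Accompany the remaining gait sessions with von Frey and tail flick testing in every group. Base the motor claim on week-sixteen swimming, which takes weight off the feet, and accelerating rotarod, both compared with corresponding shams. Postpone rod training until that endpoint, since it could be rehabilitative. Claim decline if treated mice perform worse. If they perform better and are hypersensitive, report possible guarding. Direct evidence for guarding is scarce, so retest walking with a non-sedating analgesic.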